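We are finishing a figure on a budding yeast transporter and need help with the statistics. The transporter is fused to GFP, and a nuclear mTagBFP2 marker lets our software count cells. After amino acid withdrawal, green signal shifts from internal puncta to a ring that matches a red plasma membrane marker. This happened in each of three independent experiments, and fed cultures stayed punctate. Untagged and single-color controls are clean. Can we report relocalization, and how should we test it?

A hasty analysis would pool every cell into one test and overstate your certainty. Cells from a single culture share their history, so your sample size is three experiments.

The localization itself can be read in the usual way. A peripheral ring is suspect when it comes from an mTagBFP2 fusion, because those can light up the yeast plasma membrane sporadically, whatever the treatment. Here that fluorophore only serves to count nuclei. Your ring is in the GFP channel, the single-color controls exclude bleed-through, and the response repeats, so you need no new strain.

Hide the sample labels, fix one definition of a ring, and score the green channel. Calculate the fraction of positive cells in each fed and starved culture. Plot the three pairs, joining values from the same experiment, and give the mean difference with its confidence interval. If you want a significance test, use a paired test on those fractions. You can then report that the GFP-tagged transporter relocalizes to the plasma membrane after amino acid withdrawal.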